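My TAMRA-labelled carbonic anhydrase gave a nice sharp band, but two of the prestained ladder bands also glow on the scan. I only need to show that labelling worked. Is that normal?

Yes, that's normal. Some dyes in prestained ladders fluoresce, and the pink or orange reference bands often show up strongly in the TAMRA channel. They make handy size markers on the scan.

A sharp fluorescent band at about 29 to 30 kDa, the size of the usual bovine or human enzyme, is good evidence that labelling worked, since free dye separates from the protein on a denaturing gel. For the figure, Coomassie-stain the same gel after scanning and show the two images side by side, including an unlabelled protein lane if you ran one. Note in the legend that two prestained markers fluoresce in this channel.

If the ladder is bright enough to distract from your band, load about a fifth as much next time and leave an empty lane beside it. There's no need to repeat this gel for that.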